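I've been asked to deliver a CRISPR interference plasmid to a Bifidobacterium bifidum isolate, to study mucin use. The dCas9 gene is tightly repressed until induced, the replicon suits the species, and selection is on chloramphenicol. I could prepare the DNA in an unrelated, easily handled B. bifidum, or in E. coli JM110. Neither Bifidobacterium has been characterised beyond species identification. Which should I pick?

Toxicity from dCas9 is the usual fear, but it will be switched off during selection.

More troubling is that the first option uses relatedness as a stand-in for compatibility. Cells screen arriving DNA by its exact modifications, and these can differ sharply within a species. An ill-fitting set can fail to stop one nuclease while alerting another.

The handy B. bifidum could thus leave my isolate's restriction sites open and probably create targets for methylation-dependent enzymes too. With few or no colonies, I might wrongly blame the guide.

So I mustn't think of a relative's methylation as better than nothing, because it can be worse. This donor isn't derived from my isolate, and I have no evidence that their patterns match. JM110 is dam⁻ dcm⁻, so that's my choice. I'll confirm the construct in a cloning strain, retransform it into JM110, purify it, and begin with 1 µg per 100 µL of cells, held on ice for 15 minutes before pulsing.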